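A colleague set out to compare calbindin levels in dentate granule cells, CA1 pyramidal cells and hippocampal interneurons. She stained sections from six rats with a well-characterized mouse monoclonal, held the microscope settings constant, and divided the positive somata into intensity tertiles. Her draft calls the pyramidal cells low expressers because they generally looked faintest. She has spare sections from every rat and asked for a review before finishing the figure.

The imaging is sound, but the ranking needs confirmation with an independent antibody. A specific reagent may detect its target more efficiently in one neuron type than another, possibly because calcium binding, partner proteins or fixation obscure its epitope. All six rats would share that distortion, and tertiles would preserve any wrong order. How often this happens is unknown, and the following checks are reasoned precautions rather than a validated protocol.

First, she should co-stain spare sections from several rats with her monoclonal and a calbindin antibody from another species, preferably against a different region. She should titrate both, include sections with each alone to detect competition, and exchange fluorophores to exclude channel effects.

Second, she should outline somata with an independent marker, such as a fluorescent Nissl stain, and record both background-subtracted mean intensities, A and B.

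Third, for cells clearly above background, she should compute d = log2(A/median A) − log2(B/median B), taking medians within fields that contain the types being compared. She should plot d against cell type and soma size, with confidence intervals based on rats. Types separated by one unit have relative levels on which the antibodies disagree twofold. A good overall correlation is insufficient, since abundant granule cells could conceal discordant interneurons.

Fourth comes the deciding step. She should build tertiles from each antibody separately, cross-tabulate them and repeat her comparison. The conclusion is supported if pyramidal cells rank low with both and the disagreement is small relative to that difference. Even then, brightness need not be proportional to concentration.

Finally, if the stains conflict, she should neither average them nor trust the stronger one. Endogenous tagging or mass spectrometry of sorted cells could arbitrate, while transcript counts would help only indirectly. Until then, the draft should say "less intensely labeled," name the clone, and acknowledge that detection could explain the difference.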